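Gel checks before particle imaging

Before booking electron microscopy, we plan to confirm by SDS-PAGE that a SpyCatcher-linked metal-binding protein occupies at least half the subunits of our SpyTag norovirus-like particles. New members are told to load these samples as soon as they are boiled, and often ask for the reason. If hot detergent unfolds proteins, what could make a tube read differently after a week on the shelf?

Prolonged storage of these denatured samples increases the apparent coupling. We rely on accumulated bench experience for this, as opposed to published measurements. The cause is unsettled: coupling needs folded SpyCatcher, and one possible explanation is that some refolds in SDS after heating.

1. Set up the gel before ending the reaction, so that nothing holds up loading.
2. Boil the sample and load it immediately. This removes the waiting period whatever the mechanism, and it matters most because conjugate formed later is indistinguishable from conjugate on your particles.
3. Divide the conjugate signal by the combined conjugate and uncoupled subunit signals. Leave out free SpyCatcher fusion, because the question concerns occupied subunits.
4. Use a stored sample only if it agrees with a freshly run aliquot and a matching control contains no conjugate. Make that control by boiling the partners separately, mixing at gel concentrations and storing identically, so that any conjugate reveals coupling after heating.
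5. Book the microscope when the promptly loaded sample shows at least half the subunits coupled.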